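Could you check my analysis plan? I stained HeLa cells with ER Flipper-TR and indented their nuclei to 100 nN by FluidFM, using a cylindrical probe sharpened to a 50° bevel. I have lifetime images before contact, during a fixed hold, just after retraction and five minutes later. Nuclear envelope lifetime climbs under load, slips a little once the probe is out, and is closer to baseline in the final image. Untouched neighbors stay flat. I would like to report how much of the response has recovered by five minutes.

Go ahead and treat retraction as unloading. That reading fails with pyramidal probes, whose withdrawal from a deep indentation appears to stress the cell again, lifting envelope and ER lifetimes above their indented values. You used a sharpened cylinder, which loads the cell more locally and avoids that rise. Your slight fall is what this shape should give.

Fit a two-exponential reconvolution, fix the short component within each image, and take the long lifetime. Keep the envelope, ER and contact site separate. For each cell and region with a clear response, calculate:

Fraction recovered = (last lifetime in contact − lifetime at five minutes) / (last lifetime in contact − baseline).

Plot the individual cells with their mean and confidence interval, and give the changes in nanoseconds alongside those of the untouched neighbors. Call the result recovery of lifetime, consistent with falling tension, since the dye senses lipid packing.

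Keep this probe if you move on to actin drugs, whose effects pyramids can mask. Your present images already answer the recovery question.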